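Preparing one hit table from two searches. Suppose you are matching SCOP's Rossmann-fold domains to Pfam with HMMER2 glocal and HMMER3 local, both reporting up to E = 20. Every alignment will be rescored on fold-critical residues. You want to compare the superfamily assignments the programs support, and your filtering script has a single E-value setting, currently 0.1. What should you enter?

Replace the single setting with two. At 0.1, around half of HMMER2's reported wrong hits get through, as do around four in five of HMMER3's. Simply lowering the shared value leaves the standards unequal, because HMMER3 needs to be about 100 to 1,000 times stricter to pass a matching fraction.

1. Decide whether you are limiting the fraction of wrong hits passing or their count per query. HMMER2 reports about threefold more, so these targets give different cutoffs.
2. Process a few hundred sequences of known superfamily through both programs, including rescoring.
3. Link each superfamily to all of its Pfam models, and label the remaining hits wrong.
4. Review the top wrong hits and relabel any real homologs.
5. At each trial cutoff, log both error measures and the right hits lost. You could start with 3.5e-4 for HMMER2 and 1e-6 for HMMER3, where about a tenth of each program's wrong hits should remain.
6. Enter the two values that meet your target, and compare the filtered assignments.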